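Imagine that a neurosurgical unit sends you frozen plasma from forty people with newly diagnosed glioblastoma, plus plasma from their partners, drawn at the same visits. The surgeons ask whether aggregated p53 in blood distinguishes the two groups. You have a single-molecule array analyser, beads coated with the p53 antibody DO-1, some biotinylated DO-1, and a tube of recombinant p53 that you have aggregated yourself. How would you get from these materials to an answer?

Most of you will put DO-1 on both sides, reasoning that a monomer cannot bind it twice. That is true, but healthy p53 assembles into dimers and tetramers, and you cannot assume that they fall apart in blood. They are the likely reason this sandwich gives nearly as much signal in controls as in patients.

So order one more reagent, biotinylated PAb240. Its epitope stays buried until p53 unfolds. Let DO-1 capture every conformation, and let PAb240 report the misfolded material.

Now comes the decision that matters most. Try each detector on ten or more patients and ten or more partners, and take the one that pulls the groups apart while the partners sit close to the blank. Expect PAb240 to be several times dimmer and much more discriminating. Your recombinant tube would steer you towards DO-1, so use it only as a positive control.

Be careful about what you tell the surgeons. Unfolded monomers can also bind PAb240, so confirm aggregates by pull-down and super-resolution imaging. Other brain tumours can raise the signal, and any cutoff needs independent validation.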